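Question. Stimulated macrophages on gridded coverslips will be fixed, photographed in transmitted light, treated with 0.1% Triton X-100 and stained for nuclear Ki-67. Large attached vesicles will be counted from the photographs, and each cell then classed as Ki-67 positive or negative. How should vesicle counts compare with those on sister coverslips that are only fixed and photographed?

Model answer. Delicate attachments will meet an extracting agent, which can remove them while sturdy structures remain. Similarly, the gene regulator YAP1 washes out of nuclei during isolation, while histones stay. Fixed macrophages can lose vesicles in only 0.01% SDS plus 0.004% Triton, and roughly half may go even when staining uses the gentler 0.0015% plus 0.0006%.

To bias a count, however, the loss must precede it. These photographs are taken before any detergent is added, and the stain only classifies nuclei. Vesicles may well come off, but they have already been recorded. Expect the counts to agree within sampling error, and use the routine Triton step.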